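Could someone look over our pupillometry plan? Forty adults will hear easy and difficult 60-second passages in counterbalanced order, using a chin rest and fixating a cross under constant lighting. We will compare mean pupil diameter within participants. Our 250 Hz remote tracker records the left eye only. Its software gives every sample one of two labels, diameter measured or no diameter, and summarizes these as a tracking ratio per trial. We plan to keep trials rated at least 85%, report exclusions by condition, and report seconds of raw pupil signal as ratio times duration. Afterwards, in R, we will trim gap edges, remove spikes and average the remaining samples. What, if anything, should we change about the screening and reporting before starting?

A 60-second passage at 250 Hz gives 15,000 samples, and each either has a diameter or does not. The tracking ratio is therefore the share containing a measurement. At your threshold, that means 12,750 samples, or 51 seconds.

Could that multiplication overstate the raw signal? It would if the software counted some third state as successful tracking, or credited a sample whenever either eye was visible. With two labels and one eye, neither applies. Some measured diameters will be distorted by a partly closed lid, and your cleaning should remove those, but you are explicitly reporting raw signal, so the description remains accurate.

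Next, consider what a difficult passage might change apart from pupil size. People may blink at a different rate or fidget more, so one condition could lose more trials. Your reporting of exclusions by condition would expose that. Within retained trials, uneven gaps could shift the mean slightly, but with at least 51 seconds recorded before trimming, I would expect little distortion of a whole-minute average.

Gaze angle and head distance can alter apparent diameter, but the cross and chin rest limit both. Constant lighting removes the obvious reflex explanation, while counterbalancing spreads fatigue across conditions. Recording only the left eye is also reasonable, because the pupils normally move together and each person supplies the same eye throughout.

Finally, does screening before cleaning let poor trials through? A trial with many tiny gaps will lose more to trimming than one with a single long gap. That could matter for a brief response, but pupil size changes slowly and your average should still rest on ample data. Nothing here calls for a second threshold.

I would start with the screening and reporting unchanged, simply writing down the trimming and spike rules before anyone sees the results. I am quite confident in this, because the ratio measures exactly what you say it does.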